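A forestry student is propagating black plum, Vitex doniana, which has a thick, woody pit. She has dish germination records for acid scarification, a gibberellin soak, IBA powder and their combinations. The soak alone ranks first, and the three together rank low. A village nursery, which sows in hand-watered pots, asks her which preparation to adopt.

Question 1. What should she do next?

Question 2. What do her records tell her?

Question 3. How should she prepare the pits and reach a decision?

Answer 1. She should test the three-part treatment in the village's own pots, soil and watering routine, despite its low rank. Beside it belong untreated pits, each component separately, and acid plus gibberellin, with around 70 pits in every group.

Answer 2. They suggest doses, but they cannot identify the best nursery treatment. With stony seed, gibberellin alone can lose its entire advantage in soil while the full combination moves ahead. One untested explanation is that watering leaches the hormone unless scarification has helped it enter, while IBA encourages mold only under constant wetness. The evidence rests on a single species, which is why she must check black plum directly.

Answer 3. She scarifies first, for a time calibrated on these pits, since acid would damage the hormones. She neutralizes, washes and dries them, soaks them in gibberellin, dries them again and applies the powder. After at least two months, and longer if seedlings are still appearing, she chooses using a binomial comparison of pits yielding a live seedling out of pits sown.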